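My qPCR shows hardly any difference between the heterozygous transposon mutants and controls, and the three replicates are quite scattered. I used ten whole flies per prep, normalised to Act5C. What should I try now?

I'd tighten the assay first, because even a null heterozygote usually drops only by half, about one cycle, and an insertion may shift it by under half a cycle, which three scattered replicates can easily hide.

1. If homozygotes or insertion-over-deficiency animals survive, even as larvae, test those for a much clearer answer.
2. Check your technical replicates. Spreads above about 0.5 cycles suggest pipetting problems or too little template.
3. Make five or six preps per genotype, matching sex, age and background. Use DNase and equal RNA input, and dissect the relevant tissue if expression is restricted.
4. Normalise to RpL32 plus a second stable reference, since Act5C can vary.
5. Use primers spanning the disrupted exon junction or downstream, since upstream ones can detect truncated transcripts.

If tight data still show nothing, confirm the insertion by junction PCR, since backcrossing by eye colour can leave you following a second insertion instead. If it's there, it may not reduce the transcript, so check protein or try another allele.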